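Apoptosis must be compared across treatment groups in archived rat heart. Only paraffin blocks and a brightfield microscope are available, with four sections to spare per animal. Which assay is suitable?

I would use cleaved caspase-3 immunohistochemistry with DAB and a light haematoxylin counterstain. It works in archived paraffin tissue and is more specific for apoptosis than TUNEL, which also labels necrotic cells and other DNA damage.

Cut fresh 4 µm sections, retrieve in pH 6 citrate for about 20 minutes, and quench peroxidase. Apply a rabbit antibody validated for rat paraffin sections overnight at 4 °C, starting at the supplier's dilution, then use a rat-compatible HRP polymer. Optimise on rat thymus to spare your samples.

Stain two well-separated sections per animal, keep one for chromogenic TUNEL as confirmation, and hold the last in reserve. Include every group in each run, along with positive and no-primary controls.

Count blind and report positive cells per square millimetre or per 10,000 nuclei, treating each animal as one replicate. Apoptotic myocytes are rare, so survey the whole section and score them separately from interstitial and inflammatory cells.

If prolonged fixation has destroyed the antigen, fall back on TUNEL, titrating proteinase K and counting only labelled nuclei with apoptotic morphology. Check the fixation records first, since differences between groups can mimic a treatment effect.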